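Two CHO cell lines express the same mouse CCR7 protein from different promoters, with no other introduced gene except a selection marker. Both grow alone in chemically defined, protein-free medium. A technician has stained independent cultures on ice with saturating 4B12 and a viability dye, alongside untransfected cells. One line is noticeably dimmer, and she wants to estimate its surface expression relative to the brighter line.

Fluorescence comes from background plus antibody bound to accessible receptor. Write this as F = B + kR(1 − m), where B is background, R is surface receptor abundance, k is signal per accessible receptor, and m is the fraction hidden by ligand. With S = F − B, identical staining gives:

S₁/S₂ = (R₁/R₂) × (1 − m₁)/(1 − m₂).

In cells from chemokine-rich tissue, bound CCL19 can obstruct 4B12, making m differ between groups. Separating abundance from occupancy then takes paired acid-washed and mock-washed aliquots. Findings on this are sparse and inconsistent, so anyone using such tissue should test whether CCL19 loading on ice lowers their signal.

These lines, however, grow alone in protein-free medium, with no added chemokine or lymphoid stroma to supply it. Both m terms are effectively zero, leaving S₁/S₂ = R₁/R₂. No stripping is needed.

Gate on live single cells, subtract the stained untransfected median from each culture's median, and divide the dim line's signal by the bright line's. Report that ratio, with its uncertainty across independent cultures, as relative surface expression.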